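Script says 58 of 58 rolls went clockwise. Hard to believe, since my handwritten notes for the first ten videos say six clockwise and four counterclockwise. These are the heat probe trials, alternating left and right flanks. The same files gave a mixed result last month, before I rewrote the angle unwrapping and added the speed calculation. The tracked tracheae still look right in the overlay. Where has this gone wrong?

My bet is that the rewrite lost the sign of the rotation. Look for an absolute value, norm or square root added for the speed calculation, with direction now being read from that same variable. Every roll would then have the same sign, while the overlay would still look right because tracking happens earlier. Keep signed angular velocity and speed separate, and take direction from the unwrapped angle at the end of the roll minus that at the start.

Next most likely is the unwrapping. Taking each difference modulo 360 turns a step of minus 5 degrees into plus 355. In Python, the signed step should be (difference + 180) % 360 - 180. If you use np.unwrap, remember that it expects radians by default. The third possibility is the final classification, such as testing whether the rotation is nonzero instead of positive, or testing the final angle instead of its change.

To find out which, take one clockwise and one counterclockwise video from your notes and plot the raw angle, the unwrapped angle and the variable that decides direction. The two should run opposite ways, and the bug is at the first stage where they stop doing so. If both unwrapped traces climb, it's the unwrapping. If they slope oppositely, it's the speed calculation or the classification. Should that not settle it, run last month's version on the same coordinates and add your two changes back one at a time.

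After the fix, check all ten videos individually against your notes, then rerun the 58 and split them by probed flank, since direction should depend strongly on the side. Recalculate the speeds too, as bad unwrapping would have corrupted them. A useful permanent test is to feed in one track with its frames reversed, which should give the opposite direction at the same speed.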